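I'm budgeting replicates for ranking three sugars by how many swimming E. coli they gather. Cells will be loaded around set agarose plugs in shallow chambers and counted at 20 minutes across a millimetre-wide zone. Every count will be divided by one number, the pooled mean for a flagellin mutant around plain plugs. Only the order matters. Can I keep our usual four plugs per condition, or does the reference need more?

Your reference relies on passive delivery to a region bordering a surface. Liquid there can escape replacement during filling, and particles that cannot propel themselves are slow to enter it. This is probably why non-swimmers can leave a bare rim around a plug. Your divisor may thus be low, which would exaggerate any claim about fold attraction.

However, you are asking only for an order, and all three sugars share that divisor. Dividing three values by the same positive number cannot rearrange them, however biased or noisy the number is. The ranking rests entirely on swimmers compared with swimmers.

Extra reference plugs would therefore buy you nothing. Keep four per condition, image at the matched time, and rank the sugars as usual, judging the differences against the scatter between plugs.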